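Spectrin imaging is meant to show whether a drug protects the regular scaffold inside starving axons. I read that jasplakinolide keeps most of it orderly but, for unknown reasons, empties some stretches of spectrin. Anyone scoring only stained stretches overrates the drug.

Microglia, the brain's immune cells, offer something similar. After developmental loss of the actin regulator Arp2/3, some lose much of the CD11b used to select them, again without a proven explanation. A standard gate risks discarding the most altered ones.

In both, the condition under study changes who gets counted. Now for my own job.

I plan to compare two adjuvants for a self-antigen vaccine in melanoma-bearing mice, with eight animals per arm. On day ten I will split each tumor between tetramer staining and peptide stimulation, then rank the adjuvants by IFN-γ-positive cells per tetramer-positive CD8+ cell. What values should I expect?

My denominator also needs affected cells to keep their label, and any that lose it will flatter the result. Tetramer is my spectrin or CD11b. Tumor T cells can fail to bind it, probably through low receptor density or affinity, while abundant peptide still triggers them. In this system that failure can outweigh lost IFN-γ production, so I should expect ratios that may exceed one, and could end up favoring the adjuvant whose cells stain worst.

I won't treat that ratio as a functional fraction. I'll plot both frequencies, with matched blood, stimulating with 1 µg/mL peptide for five hours and adding brefeldin A after the first. Since neither assay gives the total, I'll rank quality by sensitivity to tenfold peptide dilutions, IFN-γ intensity among responders and CD107a exposure, using spleen as a reference.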